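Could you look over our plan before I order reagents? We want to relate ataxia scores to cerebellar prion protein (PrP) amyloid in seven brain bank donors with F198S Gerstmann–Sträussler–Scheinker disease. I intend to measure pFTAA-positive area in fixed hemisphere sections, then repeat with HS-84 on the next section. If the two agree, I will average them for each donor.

Agreement would not validate them, because both dyes can miss F198S PrP cores and illuminate their surroundings instead. That peripheral material is probably Aβ, although the attribution rests on matching staining patterns.

1. Add serial thioflavin S, mid-region PrP and Aβ stains for every donor.
2. Identify cores by thioflavin and PrP together, and accept either oligothiophene only if it labels those same cores.
3. Otherwise, draw thioflavin masks with Aβ borders removed.
4. Correlate ataxia with confirmed core area expressed as a percentage of sampled tissue.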